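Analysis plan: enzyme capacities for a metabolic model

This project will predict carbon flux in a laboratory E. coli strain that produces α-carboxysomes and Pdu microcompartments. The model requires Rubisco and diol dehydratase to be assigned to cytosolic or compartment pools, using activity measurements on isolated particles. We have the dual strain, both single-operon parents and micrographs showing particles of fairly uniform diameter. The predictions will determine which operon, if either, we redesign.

Pool assignments will rest on two separate purifications. Despite similar diameters and shared shell proteins, these compartments need not co-purify, and one preparation could lead us to model a packaged enzyme as cytosolic. The cause is unknown, so neither protocol will be altered.

1. We will split each culture before lysis.

2. For carboxysomes, we will wash cells in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃), add 10% CelLytic B and protease inhibitors, and sonicate for twelve 30-second bursts with equal rests. After clarification (12,000 × g, 10 minutes), particles will be pelleted (47,000 × g, initially 30 minutes), resuspended in TEMB and separated on 10–50% sucrose (105,000 × g, 30 minutes). Immunoblots should locate them near 40%.

3. For Pdu compartments, we will wash cells twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Cells from 400 mL will receive 25 mL of this buffer mixed 2:3 with B-PER II, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. After 50 minutes of gentle shaking at room temperature, we will clarify as above and pellet (20,000 × g, 20 minutes). Pellets will be washed in the buffer-detergent mixture, resuspended in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, and cleared by three one-minute spins at 12,000 × g.

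4. Both preparations will undergo both enzyme assays, blots for both shell families and electron microscopy.

5. Each parent will go through both procedures to measure carry-over and selectivity, which cannot be assumed in E. coli.

6. Two-colour imaging of intact cells will check for particles holding both cargoes, which purification could miss.

7. An enzyme recovered in intact particles by either route will receive a compartment pool. Missing enzymes will be sought in lysates and discarded fractions before assignment or redesign. Capacities will use dual-strain activities, since parental values may be too high, perhaps twofold for dehydratase.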